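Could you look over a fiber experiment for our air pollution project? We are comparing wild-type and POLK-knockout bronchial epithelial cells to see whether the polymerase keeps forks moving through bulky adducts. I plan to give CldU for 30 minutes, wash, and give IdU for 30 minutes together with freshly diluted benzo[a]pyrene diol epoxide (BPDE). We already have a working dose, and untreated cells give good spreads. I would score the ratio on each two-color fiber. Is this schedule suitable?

Yes, keep the pulses consecutive. I would insert a wait if your agent had to be activated by the cells before forming adducts. With illudin S, for example, the replication defect grows for hours after washout, and an immediate second label can make a mutant appear normal. In that case, a gap of about three hours is worth the loss of connected tracks.

You are adding the diol epoxide, which is already the reactive metabolite. It attacks DNA directly within minutes, so forks will meet lesions during your IdU pulse and there is no activation lag to allow for.

Label with 25 µM CldU for 30 minutes, wash, and add 250 µM IdU with BPDE for 30 minutes. Dilute the BPDE at the last moment, since it hydrolyzes quickly in medium. Stop with cold PBS, harvest and spread. Measure fibers in which the two colors join, and calculate IdU/CldU for each. Include solvent controls for both genotypes, which should sit near one. A larger drop in the knockout would support a role for polymerase κ at these adducts.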